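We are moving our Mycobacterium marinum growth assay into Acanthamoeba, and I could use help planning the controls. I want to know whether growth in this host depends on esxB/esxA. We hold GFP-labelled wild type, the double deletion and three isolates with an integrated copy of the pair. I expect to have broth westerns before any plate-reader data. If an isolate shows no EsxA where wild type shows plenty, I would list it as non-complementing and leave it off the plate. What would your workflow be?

I would give that isolate wells on the plate. In Dictyostelium, an integrated esxB/esxA complement can grow about as well as wild type despite having no detectable EsxA in broth. That does not establish the same for Acanthamoeba, but it means you should measure growth before writing "non-complementing."

1. Establish that each isolate has the expected genotype and insert sequence and grows normally in broth. Those are the entry requirements.

2. Blot cell lysates and filtrates for both proteins alongside wild type and the deletion. Take long exposures too. A trace of lysate EsxB is only indirect support for EsxA. Give expression its own column in your results.

3. Infect Acanthamoeba with all five strains side by side, and confirm comparable loads at the start. This step decides the matter. Wild type must clearly outgrow the deletion in your host, or there is no defect to rescue.

4. Wash off uningested bacteria and suppress their growth, since they also fluoresce. With Dictyostelium, 5 µg/mL streptomycin and 5 U/mL penicillin work, with readings over 72 hours at 25°C. Check that those conditions suit your amoebae.

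5. Express each curve as fold change from its starting fluorescence, and compare strains across independent infections.

6. If an isolate rescues partly or not at all, low expression could be responsible. Verify the construct again and check the envelope lipid PDIM by thin-layer chromatography. Losing PDIM gives intermediate growth in Dictyostelium with roughly normal hemolysis, so hemolysis is no shortcut. If construct and lipid are sound, try another isolate or construct.

A good growth curve will not tell you that secretion or membrane damage is normal. For your growth question, though, use whichever correct isolate repeatedly rises above the deletion and approaches wild type in Acanthamoeba, even if its EsxA lane is empty.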